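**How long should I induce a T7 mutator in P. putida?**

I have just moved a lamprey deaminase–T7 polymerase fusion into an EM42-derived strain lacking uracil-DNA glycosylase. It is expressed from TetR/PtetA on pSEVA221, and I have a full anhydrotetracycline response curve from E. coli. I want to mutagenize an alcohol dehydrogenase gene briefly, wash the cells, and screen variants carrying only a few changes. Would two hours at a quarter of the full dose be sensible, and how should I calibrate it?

First establish whether you have an off state. That cassette can be almost fully on without inducer in this lineage, even on a low-copy plasmid. Expect about 1-fold induction, in which case neither reducing the dose nor washing will limit mutagenesis.

This expectation rests on narrow evidence, and other labs get mixed results. Some Tet designs, including ones with the same name, regulate well in P. putida, so test your own.

1. Put GFP into your exact cassette and backbone.
2. Run cytometry on E. coli and P. putida with zero and 0.5 µM anhydrotetracycline at zero, one and two hours. Include empty-vector cells, because your uninduced sample may be bright.
3. Use the medians to calculate (induced − empty)/(uninduced − empty). Overlapping bright peaks and a value near one mean constitutive expression. Titrate only if the peaks separate.
4. If it is constitutive and you need a pulse, replace or retune the regulator. Otherwise, assume mutations have accumulated since transformation. Check any additional switch by its functional output too.
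5. Adjust mutation load through the deaminase and repair. Lamprey deaminase gives dozens of changes per selected clone without glycosylase, but about one with it. Rat deaminase without glycosylase also gives about one. These figures apply to loss-of-function clones and are not population averages. Expressing the inhibitor UGI mimics the deletion.
6. Flank pyrF with a T7 promoter and terminator. Divide dilution-corrected colony counts on uracil plus 5-fluoroorotic acid by those on uracil alone. Include polymerase alone in each repair background, since it raises resistance severalfold without glycosylase. Use rifampicin resistance as a rough off-target check.
7. Sequence the target and beyond the terminator. Without glycosylase, expect mostly non-template-strand changes, while intact repair reverses your fusion's preference. One terminator only halves downstream mutation density in your background. Tandem terminators or a dCas9 roadblock may help, but need validation in this host.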